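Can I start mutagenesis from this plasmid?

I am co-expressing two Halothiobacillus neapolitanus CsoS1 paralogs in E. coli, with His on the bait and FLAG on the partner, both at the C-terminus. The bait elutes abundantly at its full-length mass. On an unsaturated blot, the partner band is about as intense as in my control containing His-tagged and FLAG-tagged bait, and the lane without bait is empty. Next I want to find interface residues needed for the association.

Yes, use it as your parent. Moving tags is worthwhile when they damage the bait or leave a weak partner signal, as with Synechocystis CcmK3 and CcmK4, where N-terminal His on CcmK4 and C-terminal FLAG on CcmK3 work better. Your intact bait already brings down partner at the level of the homo-oligomer control, so you have ample range to see a loss. Make the substitutions, run them beside wild type and your controls, and check soluble partner and bait recovery before attributing a weaker band to reduced association.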